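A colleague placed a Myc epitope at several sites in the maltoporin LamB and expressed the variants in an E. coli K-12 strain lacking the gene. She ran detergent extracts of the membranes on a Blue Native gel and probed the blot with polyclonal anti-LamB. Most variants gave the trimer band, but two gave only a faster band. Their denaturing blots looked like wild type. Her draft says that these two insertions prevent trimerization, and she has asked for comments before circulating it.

For now, the draft can say only that this serum detected no trimer. Even a polyclonal can recognize a small species and overlook the full complex, because an insertion may disrupt dominant epitopes while adjacent subunits cover others. A scarce trimer could also go unseen. Denaturing blots test none of this. Of the following steps, the second and fourth matter most.

1. Confirm outer membrane delivery by fractionation and protease accessibility, with a periplasmic protein as the protected control. Check that the detergent dissolves each variant, since insoluble material never enters the gel.
2. Make two native blots from each extract, one for anti-LamB and one for anti-Myc. Include untagged wild type, the deletion strain and a working variant tagged elsewhere.
3. Titrate both antibodies on native blots and compare exposures. The concentration used for denatured protein may be far too low.
4. Test function whatever the blots show, because anti-Myc can also miss a complex. Assay maltodextrin uptake or growth, preferably at native expression. In planar bilayers, collect at least 100 insertion events across three or more membranes and look for the wild-type conductance class. If the fractions are crude, record from the deletion strain too.
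5. If the results disagree, run a second dimension in SDS before probing, or analyze gel slices by mass spectrometry. These are reasonable checks, though unproven for this particular problem.

A specific trimer band with either antibody establishes that some trimer forms, although its intensity cannot reliably say how much. Retained function without that band suggests a hidden, rare or detergent-sensitive trimer, or an active smaller form. Conductance helps to distinguish these only if it depends on subunit number, and a partial defect remains possible.

If both probes show only smaller species and function changes accordingly, she can report impaired assembly or stability, noting that the effect may be indirect.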